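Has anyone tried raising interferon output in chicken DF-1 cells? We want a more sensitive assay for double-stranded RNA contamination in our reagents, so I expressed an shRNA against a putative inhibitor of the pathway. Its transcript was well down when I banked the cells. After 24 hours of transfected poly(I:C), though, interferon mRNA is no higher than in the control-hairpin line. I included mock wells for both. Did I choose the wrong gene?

You can't tell until you measure that gene in the treated wells. Transfected nucleic acid can restore a silenced transcript even when control levels hold steady. The evidence is sparse and comes from DNA, so test whether it applies here.

From your harvest RNA, get ΔCq (target minus reference) for each group. The proportion left is 2^−(ΔCq_knockdown − ΔCq_control). Compare that figure between mock and poly(I:C) wells. If it rises toward 1, your knockdown faded during the assay. In that case, delete the gene with CRISPR and retest before rejecting it.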